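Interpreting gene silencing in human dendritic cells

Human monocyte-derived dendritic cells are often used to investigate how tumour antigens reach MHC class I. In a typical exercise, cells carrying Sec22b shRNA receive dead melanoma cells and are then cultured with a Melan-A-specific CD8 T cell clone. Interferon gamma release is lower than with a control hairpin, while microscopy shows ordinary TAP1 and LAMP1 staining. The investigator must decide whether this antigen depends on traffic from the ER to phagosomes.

First measure IRAP and syntaxin 6 against residual Sec22b in individual cells. Co-stain, acquire matched, unsaturated confocal stacks, and plot the mean intensities. A decline in both markers as Sec22b falls indicates depleted storage endosomes, which can almost vanish despite normal TAP1 and LAMP1. Because IRAP deficiency itself hastens phagosome maturation and reduces cross-presentation, such a decline leaves the ER's contribution uncertain. Preserved markers make this alternative improbable.

The depletion is known from a single hairpin in mouse cells, and its functional role is unproven. Confirm any human finding by rescue or knockout.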